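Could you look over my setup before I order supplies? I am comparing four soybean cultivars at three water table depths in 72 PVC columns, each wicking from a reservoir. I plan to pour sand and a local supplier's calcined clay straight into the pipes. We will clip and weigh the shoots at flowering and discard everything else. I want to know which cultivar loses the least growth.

Add polyethylene tubing to your order and fit it inside every column, including borders, leaving the bottom open. Although you are discarding the roots, bare pipes can produce small, shallow-rooted soybeans, compromising the controls against which you measure loss. This is known from just one system; you can check yours by comparing shoot mass and root depth in replicate columns with and without tubing.

Before committing to that clay, raise some plants to maturity in it. Some products carry water well yet cause dead leaf spots and early death.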